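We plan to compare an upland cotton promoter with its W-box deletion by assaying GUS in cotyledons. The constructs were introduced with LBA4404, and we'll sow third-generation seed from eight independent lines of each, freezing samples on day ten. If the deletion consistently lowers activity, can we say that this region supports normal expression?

Yes. This resembles assays in which gene delivery provokes the very response being measured, but that requires the sampled tissue to have been inoculated.

In transient cotyledon assays it has been. There LBA4404 is preferred for weak signals, giving about ten times GV3101's activity and four times EHA105's. However, it and Silwet L-77 raise wound transcription, which can exaggerate the importance of defence motifs such as W-boxes, so EHA105 with 0.01% Tween 20 is the compromise.

Your seedlings inherit their reporters, generations after any inoculation. The original strain therefore doesn't matter. Freeze the cotyledons as planned, express GUS activity per milligram of protein, and compare the constructs using independent lines as replicates.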